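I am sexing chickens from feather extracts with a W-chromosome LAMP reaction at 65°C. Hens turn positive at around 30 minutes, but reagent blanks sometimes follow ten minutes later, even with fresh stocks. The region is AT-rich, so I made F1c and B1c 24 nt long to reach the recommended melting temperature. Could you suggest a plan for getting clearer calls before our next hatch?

Try lowering that melting temperature, since insisting on 65°C excludes short stems that often give less background.

Make four inner-primer pairs by clipping both F1c and B1c at the 5′ end until their individual nearest-neighbor Tm values approach 57, 52, 47 and 40°C. That usually means 12-17 nt, though your AT-rich stems will need extra bases. Leave the remaining design intact.

Compare all four over 90 minutes with replicate hen extracts and blanks. Select first for the quietest worst blank, then for speed. Evidence across targets is thin, so check diluted feather extracts and about 20 negatives, including roosters.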